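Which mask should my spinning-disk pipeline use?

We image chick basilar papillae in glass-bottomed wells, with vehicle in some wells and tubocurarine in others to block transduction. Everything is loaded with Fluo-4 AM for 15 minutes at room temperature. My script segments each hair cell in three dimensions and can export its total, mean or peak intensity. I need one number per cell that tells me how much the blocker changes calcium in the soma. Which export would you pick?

Best answer: Use the mean, but crop every mask to its basal half first. All three whole-cell outputs include the upper soma, where dye seems to lodge in organelles and keeps glowing after transduction stops. Your gentle loading lessens this without removing it. If that pool supplies half the control signal, a true treated/control ratio of 0.5 comes out as 0.75, and peak intensity may not move at all.

Have the script do the following:

1. Find each cell's long axis, and retain voxels between the soma's midpoint and a point just inside the base.
2. Plot axial profiles for a few cells per condition. If apical puncta cross the cut, shift it downward for every well.
3. Reject saturated images, and flag extruding cells and splayed bundles by shape. A minimum-brightness filter would throw away responders.
4. Divide the cropped mean by the matched vehicle average.

Expect breaking tip links to remove about half the basal fluorescence, and channel block to do something similar. Report fluorescence ratios, since these are not calibrated concentrations.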